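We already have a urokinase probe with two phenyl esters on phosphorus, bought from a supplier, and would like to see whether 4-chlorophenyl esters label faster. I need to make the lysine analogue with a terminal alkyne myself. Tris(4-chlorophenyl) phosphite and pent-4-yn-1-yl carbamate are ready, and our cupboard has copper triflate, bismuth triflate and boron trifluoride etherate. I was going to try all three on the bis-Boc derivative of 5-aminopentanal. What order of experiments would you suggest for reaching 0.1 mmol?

Replace the aldehyde before comparing catalysts. Bis-Boc aminopentanal is a poor partner in this Lewis acid-promoted condensation, with yields of 5% at best, perhaps because one protecting group comes off. Your screen would probably compare three failures. Masking the nitrogen as an azide brings lysine condensations to around 60–70%, though applying that to your chlorophenyl ester is an extrapolation.

First, make 5-azidopentan-1-ol by heating 5-bromopentan-1-ol in aqueous sodium azide for 18 hours at 80 °C. Extract with ether and wash thoroughly, because leftover inorganic azide must not reach dichloromethane, acids or copper salts. Treat the small organic azides as potentially explosive, which means modest quantities, a blast shield and no distillation.

Second, give the alcohol 4 hours with Dess-Martin periodinane in dichloromethane, starting at 0 °C and finishing at room temperature.

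Third, divide the resulting 5-azidopentanal among small reactions with your carbamate and phosphite, each for 16 hours at room temperature. Begin with copper(II) triflate in THF, which can give moderate yields with this phosphite and other aldehydes. Run bismuth triflate in THF and boron trifluoride etherate in acetonitrile beside it, since there is no sound ranking of these catalysts. Do not assume that dichloromethane, which suits triphenyl phosphite, will suit yours. Omit reductants so that copper does not join azide to alkyne. Compare the mixtures by phosphorus NMR and isolate the best.

Fourth, test the unmasking on that sample. Use polymer-supported triphenylphosphine in THF for around 72 hours at room temperature, with water for iminophosphorane hydrolysis, and filter off the support. Infrared should show no azide, while NMR and mass spectra should show the alkyne and two chlorophenyl groups.

Finally, divide 0.1 mmol by the product of your four fractional yields to find the starting quantity. Compare the two probes by progress curves and jump dilution, and include inhibitor-pretreated lanes on gels, since bands do not demonstrate irreversibility.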